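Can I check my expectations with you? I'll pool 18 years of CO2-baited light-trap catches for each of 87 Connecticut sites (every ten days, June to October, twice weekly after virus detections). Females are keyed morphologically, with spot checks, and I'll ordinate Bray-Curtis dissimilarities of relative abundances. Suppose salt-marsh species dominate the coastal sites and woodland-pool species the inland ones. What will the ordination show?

Bray-Curtis on relative abundances is driven by the common species, so I'd start with those. Could the traps be missing enough rare ones to matter? You have roughly 15 collections a season, or about 270 per site over 18 years, and anything still undetected would contribute almost nothing to the dissimilarities. That would matter more for richness estimates. Using proportions also removes differences in total catch from the extra trapping.

Coastal sites will share their dominant species with one another, as will inland sites, with much less overlap between the two. So I'd expect coastal and inland sites to separate along the main axis, with any sites supporting both habitats falling in between.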